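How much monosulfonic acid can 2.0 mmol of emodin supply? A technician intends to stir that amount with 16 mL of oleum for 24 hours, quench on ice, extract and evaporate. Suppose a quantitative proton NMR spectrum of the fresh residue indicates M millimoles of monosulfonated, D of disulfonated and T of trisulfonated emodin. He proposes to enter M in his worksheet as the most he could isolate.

The extra sulfonic acid groups in worked-up emodin/oleum crude are temporary: they come off within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. Each di- or trisulfonated molecule contains one emodin skeleton and can therefore supply one product molecule. The ceiling is thus M + D + T, and M alone counts only what was ready at the first measurement. The isolated yield is roughly three quarters, or about 1.5 mmol here. He should stir the residue under those conditions, record another spectrum, and use that value before purifying.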